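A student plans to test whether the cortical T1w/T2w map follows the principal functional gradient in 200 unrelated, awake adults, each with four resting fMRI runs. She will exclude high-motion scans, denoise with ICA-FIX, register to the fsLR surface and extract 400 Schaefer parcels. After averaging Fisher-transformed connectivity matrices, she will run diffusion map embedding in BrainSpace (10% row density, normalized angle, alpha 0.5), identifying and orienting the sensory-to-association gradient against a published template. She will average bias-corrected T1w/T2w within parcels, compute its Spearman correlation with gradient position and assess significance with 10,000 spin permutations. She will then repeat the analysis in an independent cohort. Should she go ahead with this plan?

Two smooth cortical maps can correlate even when they have nothing to do with each other, so the first concern is what she would see without a real relationship. An ordinary test across 400 parcels would overstate the evidence. Her spin test addresses this by breaking the alignment while approximately preserving spatial structure. Spherical distortion and the medial wall make that null imperfect, but this matters mainly for a borderline result.

Next is whether one artefact could shape both maps. T1w/T2w responds to myelin, but also to iron, water content and residual transmit-field variation. The gradient reflects similarity in BOLD connectivity, which motion and signal dropout can disturb. Orbitofrontal and inferior temporal parcels could be poorly measured in both, and replication would not remove a shared bias. However, they are a minority of parcels, and rank correlation limits the pull of extreme values. With bias correction, motion exclusion and ICA-FIX in place, these effects seem unlikely to create a cortex-wide sensory-to-association pattern. The ratio's imperfect specificity would matter for a claim about myelin itself, but her question concerns the T1w/T2w map.

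The embedding could also return components with flipped signs or in a different order. Matching to a published template handles both without reference to T1w/T2w, so she is not selecting the component that best fits her hypothesis. Averaging across people would hide individual differences, but she is asking about group-level spatial correspondence, for which 200 adults with four runs each should give stable maps.

I'm fairly confident that none of these risks warrants a change, and she should go ahead as planned. A replicated correlation would support the conclusion that the two maps share a spatial axis.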